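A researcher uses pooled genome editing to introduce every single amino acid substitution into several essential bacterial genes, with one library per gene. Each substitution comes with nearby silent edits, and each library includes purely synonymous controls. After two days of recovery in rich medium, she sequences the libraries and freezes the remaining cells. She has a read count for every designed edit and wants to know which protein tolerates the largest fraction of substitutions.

Cells with a defective essential gene can remain detectable after recovery, and they disappear at a rate that differs from gene to gene.

**1. Why can she not rank the proteins from her present counts?**

The counts include variants that are still on their way out, possibly because spare enzyme capacity delays the damage. The slowest-depleting gene looks especially tolerant, and an excess of several percentage points can reverse a close ranking. No general correction factor is established.

**2. How should she obtain comparable fractions?**

She should grow the libraries until losses level off in all of them. First she estimates editing coverage from the fraction of synonymous controls detected. She then expands each library overnight, samples generation zero, and dilutes into three cultures. She keeps OD600 at or below 0.5 and transfers roughly 1,000 edited cells per variant, allowing for the many unedited cells.

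Summing log2(final OD/starting OD) across passages, she samples at 5, 10 and 15 generations. At comparable depth per variant, she plots the fraction of edits with fewer than about ten reads, accepting only reads with both the substitution and its silent edits. If any curve is still rising, she continues. At a common endpoint where all are largely flat, tolerance is the number of substitutions present divided by the number designed. She also reports the drop since recovery.

**3. What should she check before trusting the answer?**

Longer growth can remove slow but viable variants too. For variants with at least five starting reads, she regresses log frequency on generations with inverse Poisson variance weights and subtracts the modal slope. Strongly negative survivors are impaired or still disappearing. She checks that catalytic substitutions are depleted and independent libraries agree, and rebuilds surprising survivors individually. The evidence for 15 generations is narrow, so her own curves decide when to stop.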